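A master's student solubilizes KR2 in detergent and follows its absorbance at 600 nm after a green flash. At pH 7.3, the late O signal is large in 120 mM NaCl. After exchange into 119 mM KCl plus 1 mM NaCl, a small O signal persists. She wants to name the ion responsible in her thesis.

**1. Is the remaining sodium the best explanation?**

No, potassium is likelier. KR2 pumps it weakly at this concentration, whereas 1 mM sodium alone gives almost no O near neutral pH.

**2. How should she test the assignment?**

She should add a sample with 1 mM sodium and non-transported N-methyl-D-glucamine in place of potassium, matching pH and ionic strength. Signal above this baseline is attributed to potassium and should grow in a potassium titration at fixed sodium. To confirm transport, she should vary intracellular potassium under whole-cell voltage clamp and look for a larger stationary current with a faster light-off decay. Laboratories disagree on these effects, so her own check matters.

**3. If the new sample lacks O, is it pumping protons?**

That does not follow, because O amplitude can change independently of transport. She should vary intracellular pH from 6 to 9 at low sodium, using a known proton pump as a positive control. Unchanged stationary current argues against proton transport, except at very high affinity.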